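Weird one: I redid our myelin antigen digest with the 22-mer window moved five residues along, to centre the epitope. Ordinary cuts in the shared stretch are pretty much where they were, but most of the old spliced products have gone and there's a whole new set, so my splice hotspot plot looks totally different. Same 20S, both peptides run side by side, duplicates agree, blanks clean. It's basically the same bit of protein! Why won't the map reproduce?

Most likely both maps are right, because moving the window changed the splicing partners. A cut depends mainly on nearby residues, whereas a splice also needs a second fragment to attack the intermediate on the enzyme. In a 22-mer, most spliced products tend to include an end of the substrate, probably because those fragments take only one cut to make. You kept 17 residues but changed both ends, so the same cuts now supply different partners.

I'd work through these in order, starting with your existing data:

1. Check whether the partners explain it. Mark every product that uses the five lost or five added residues, or a substrate end in either partner. If these account for most of the turnover, you have your answer. Replot in parent protein numbering, with the two sides of each junction separate, as the same donor sites may reappear with new partners. Then plot only the unmarked, internal products. These should agree better, though few may remain.

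2. Check for synthesis impurities. Each 22-mer has its own deletion products, which ordinary cleavage can turn into apparent splices despite clean blanks. Look in the undigested stocks for longer peptides already containing each junction, especially where just one residue is skipped. Exclude those hits and confirm key products with an independent synthesis.

3. Check whether the missing products are really absent. Search both datasets against one combined database, then extract ion traces for products that either substrate could make. Weak peaks can miss MS/MS selection, and ambiguous junction assignments can move a hotspot, so use an inclusion list and flag those junctions.

For a direct test, add a synthetic, preferably heavy-labelled, version of a lost partner to the new digest, at equimolar and tenfold excess. Recovering the old product shows that the donor site still works, although a negative is inconclusive because free peptides compete poorly with fragments held inside the proteasome.

If you want to know what the native antigen yields, digest a peptide of around 40 residues spanning both windows or, better, the protein. With the peptide, map only internal products, since its ends are still arbitrary. Expect a lower spliced share of unique products either way, as extra length mostly adds ordinary cleavage products. Until then, label each hotspot map as specific to its substrate.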